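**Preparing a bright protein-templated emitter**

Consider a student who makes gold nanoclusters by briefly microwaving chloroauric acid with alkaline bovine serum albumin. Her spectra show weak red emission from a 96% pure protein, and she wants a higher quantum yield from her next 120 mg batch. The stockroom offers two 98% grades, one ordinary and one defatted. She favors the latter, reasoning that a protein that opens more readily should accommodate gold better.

Ease of unfolding offers little advantage, because hot alkali opens both proteins similarly. The largest gain comes from higher purity, while retained fatty acids add a smaller one. For use straight from the bottle, she should therefore take the ordinary 98% grade. For maximum brightness, she should give the defatted grade six equivalents of palmitic acid: 6 × 120 mg × 256/66,400, or about 2.8 mg, dissolved in ethanol. This improves its yield by approximately one quarter, even when added directly after synthesis. Because the supporting evidence is narrow, she should check against a portion given only ethanol.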